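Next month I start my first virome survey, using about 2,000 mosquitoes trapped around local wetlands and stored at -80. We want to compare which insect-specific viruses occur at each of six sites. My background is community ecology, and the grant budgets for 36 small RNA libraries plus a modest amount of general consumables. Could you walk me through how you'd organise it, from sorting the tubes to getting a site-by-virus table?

I'd use six single-species pools per site, ideally all from one species common to every site. Viromes differ strongly between species, so mixed pools would confound site with host. If two species are widespread, three pools of each gives a broader but thinner comparison.

- Sort before fixing the design. Identify on a chill plate or over dry ice, recording site, trap, date, species and sex. Use unfed females, since blood meals bring in other RNA.
- Make equal pools of about 20 to 25, matched for dates across sites and spread across traps. Keep the remainder frozen. For cryptic species, confirm identity from a leg before pooling.
- Practise on spare mosquitoes, then bead-homogenise each pool in 1 ml of TRIzol. Any cleanup must retain small RNAs. Randomise sites across batches, include extraction blanks for PCR checks and reserve half the RNA.
- Sequence about 20 million single-end reads per library, with unique dual indexes. Ask the facility to retain 18 to 30 nucleotide inserts and about blocking the abundant 30 nucleotide 2S rRNA. Run four of your pools first as a pilot.
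- Trim adapters, subtract host reads where a genome exists, then assemble and search by nucleotide and protein similarity. VirusDetect covers much of this. Merge contigs into one nonredundant reference and map every library back to it.
- Set a detection rule, for example ten reads per million with coverage across several genome regions. A 21 nucleotide peak on both strands supports active infection, while only one-stranded, piRNA-sized reads suggest a viral fragment in the host genome. Confirm key calls by RT-PCR with no-RT controls.

Build a pool-by-virus table first, then collapse it to positive pools out of six per site. Compare composition using Jaccard distances and PERMANOVA, respecting any shared traps or dates. Common viruses may saturate every pool and rare ones will be missed, so spend leftover consumables on RT-PCR of individuals or small pools to estimate prevalence for the most interesting few.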